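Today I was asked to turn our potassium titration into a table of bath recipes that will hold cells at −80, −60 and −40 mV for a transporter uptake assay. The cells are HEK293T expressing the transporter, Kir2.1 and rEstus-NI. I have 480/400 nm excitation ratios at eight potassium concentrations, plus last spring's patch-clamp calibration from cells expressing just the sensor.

The natural first move is to read each ratio off the spring curve and interpolate. That would put wrong voltages into every recipe. Kir2.1 compresses rEstus-NI's response, often by half, and strong expression can push its midpoint tens of millivolts positive. Taking a ratio won't protect me, since the ratio is distorted too. Nor would stopping the current, because the suppression doesn't require conduction.

So I need a new calibration in cells with the assay's Kir2.1 level. I'll clamp them from −120 to +80 mV and fit each with R(V) = Rmax − A/(1 + exp(−(V − Vh)/k)), obtaining amplitude A, midpoint Vh and slope factor k. I won't trust nearly flat curves. I'll also plot response size against current density at −120 mV.

If the curves agree, I can convert the ratios and interpolate the potassium concentrations. If they fan out with expression, I'll repeat the titration with the more resistant rEstus-NI A79W, calibrated in matching cells. Before handing over the recipes, I'll verify all three in current clamp.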